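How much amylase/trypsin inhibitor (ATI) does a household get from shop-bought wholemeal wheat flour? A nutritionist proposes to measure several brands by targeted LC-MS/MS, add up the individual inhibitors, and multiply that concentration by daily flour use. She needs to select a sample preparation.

The usual choice maximises protein yield, which need not maximise ATI recovery. Each reading equals true content times recovery, so for one flour, the ratio of two workflows' readings is their relative recovery.

In some wheat wholemeals, ammonium bicarbonate totals exceed those from hot propanol/Tris/DTT with acetone precipitation. There, propanol understates intake.

Because laboratories obtain differing results, she should measure that ratio herself, using triplicates and labelled peptides. Content equals measured amount ÷ (flour mass × fraction of extract used). She should base intake on bicarbonate (50 mM, pH 7.8, 22°C) unless propanol matches or exceeds it.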